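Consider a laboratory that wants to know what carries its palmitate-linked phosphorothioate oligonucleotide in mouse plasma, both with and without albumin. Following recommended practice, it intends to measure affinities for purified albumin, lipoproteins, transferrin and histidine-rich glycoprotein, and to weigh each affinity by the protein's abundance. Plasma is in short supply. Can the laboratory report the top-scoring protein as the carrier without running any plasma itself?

It cannot. Binding-site concentration divided by Kd provides a shortlist, and only a rough one for trace amounts of conjugate. Isolated human lipoproteins, for example, bind such a conjugate tightly, yet normal plasma yields very little lipoprotein-sized signal. Competing proteins or dissociation on the column could account for the difference.

Nor is it enough to delete albumin from the calculation. Knockout mouse plasma contains about twice as much of almost every other protein, and the conjugate can remain predominantly at 60–80 kDa in it. An albumin-sized peak therefore cannot confirm a top score for albumin.

The necessary check is a paired size-exclusion run of normal and verified albumin-free plasma, with free-probe and unconjugated controls. Movement to lipoproteins or free probe points to albumin if restoring albumin reverses it. Persistence of a peak resolved from free probe establishes that other carriers suffice, although albumin may still contribute when present.

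The laboratory should use its ranking to choose which proteins to deplete and add back, and reserve its plasma for those experiments before naming a carrier.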